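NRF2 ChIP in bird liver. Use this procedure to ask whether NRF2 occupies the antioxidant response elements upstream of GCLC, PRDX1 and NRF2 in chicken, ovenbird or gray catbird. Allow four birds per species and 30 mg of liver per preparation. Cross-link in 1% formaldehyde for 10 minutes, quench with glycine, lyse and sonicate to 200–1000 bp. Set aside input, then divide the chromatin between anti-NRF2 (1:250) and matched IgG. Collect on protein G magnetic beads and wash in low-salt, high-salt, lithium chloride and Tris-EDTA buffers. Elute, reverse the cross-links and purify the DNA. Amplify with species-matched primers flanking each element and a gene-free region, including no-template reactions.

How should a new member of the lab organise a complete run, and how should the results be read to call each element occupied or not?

Treat each bird as one replicate, and process its input, anti-NRF2 and IgG fractions together, spreading species across batches. First confirm that each primer pair gives one product with good efficiency. Check fragment size on a de-cross-linked aliquot, record the fraction saved as input, and give both immunoprecipitations equal chromatin, antibody mass and washing. Run every locus on all three fractions, preferably by qPCR in triplicate, alongside the no-template reactions.

Some chromatin always sticks to beads or antibody, so could that mimic occupancy? It would have to favour both anti-NRF2 over IgG and the response element over unrelated DNA. General stickiness appears in the matched IgG, which shares the chromatin, beads and washes, and any extra stickiness of the NRF2 antibody appears at the gene-free region. These controls already account for it.

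Express recovery as percent input, correcting for the fraction saved, and compare the paired values across the four birds. Repeat any assay whose input fails or whose no-template reaction gives the target product.

Call an element occupied in a species when its anti-NRF2 recovery consistently exceeds both IgG at that element and anti-NRF2 at the gene-free region. Set the threshold beforehand, with roughly two- to threefold a reasonable minimum. If input amplifies but recovery stays at background, report no detectable occupancy.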